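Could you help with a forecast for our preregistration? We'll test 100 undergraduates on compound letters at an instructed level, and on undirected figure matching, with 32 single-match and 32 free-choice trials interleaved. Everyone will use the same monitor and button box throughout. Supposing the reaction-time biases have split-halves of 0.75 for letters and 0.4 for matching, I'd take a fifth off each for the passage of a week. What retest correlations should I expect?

People usually worry about timing differences between devices, but your shared equipment removes those.

I'd look at using agreement within an occasion to predict agreement across occasions. An internal check is blind to whatever it keeps constant, and that hidden contribution needn't be equal for different measures. In cancer genomics, a faint gene's link to survival can look convincing under one processing pipeline and fade under another, possibly because read assignment matters so much at low counts.

Your constant is the day. Short-lived states probably inflate agreement between the letter halves, so your forecast of 0.6 is too high, while 0.32 could wrongly condemn matching.

Stability differs enough by task to turn your ranking upside down. Write down 0.3–0.4 for letters and 0.6–0.7 for matching, marking the latter tentative, as the reaction-time evidence is sparse. Don't treat 0.4 as a ceiling: it corrects to 0.57, with an interval at your sample size wide enough to reach about 0.7. Preregister matching as your trait measure, along with a second session to test both forecasts.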